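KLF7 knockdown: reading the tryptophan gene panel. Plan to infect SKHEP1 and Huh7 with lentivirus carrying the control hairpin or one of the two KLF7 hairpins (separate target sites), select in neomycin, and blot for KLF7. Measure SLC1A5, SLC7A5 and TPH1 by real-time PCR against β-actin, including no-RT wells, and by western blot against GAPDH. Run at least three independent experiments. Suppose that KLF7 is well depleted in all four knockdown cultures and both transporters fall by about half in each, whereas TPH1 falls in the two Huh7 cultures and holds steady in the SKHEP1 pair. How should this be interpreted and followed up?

Hairpins can silence unintended transcripts, but two separate sequences would have to lower the same two transporters by similar amounts in both lines. That is unlikely, and their agreement on TPH1 within each line is also reassuring.

Virus, any polybrene and neomycin can stress cells, while medium depletion and confluence affect amino acid transporters. However, the control hairpin cultures share these exposures, so at matched density they should not create a twofold difference. As for the measurements, boiling can aggregate these membrane transporters, but that would affect all lanes and leave PCR untouched. A normaliser artefact would require both β-actin and GAPDH to double, and would also have lowered TPH1 in SKHEP1.

I would conclude that KLF7 supports SLC1A5 and SLC7A5 expression in both lines, while its effect on TPH1 depends on the line. That is plausible, given SKHEP1's endothelial-like character, provided its TPH1 signal is comfortably above background. The panel does not yet show direct regulation or altered metabolism. Follow up by restoring hairpin-resistant KLF7, testing promoter binding by ChIP-qPCR with motif-mutant reporters, and measuring tryptophan uptake and serotonin. Use dialysed serum for the last two, because ordinary serum supplies both compounds.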